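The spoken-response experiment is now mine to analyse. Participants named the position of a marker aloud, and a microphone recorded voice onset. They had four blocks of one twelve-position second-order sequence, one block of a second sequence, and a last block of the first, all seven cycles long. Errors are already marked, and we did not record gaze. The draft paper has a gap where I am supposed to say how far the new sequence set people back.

I first have to decide when the setback should be measured. Seven cycles leave room to adjust, since expectations can start moving within two or three. Going back takes a similar time, nearly half our final block. Pooling would probably make transfer look too fast and the surrounding baseline too slow.

That means I owe the paper three quantities, alongside a cycle-by-cycle plot. Before looking, I'll call trials 3 to 26 "early" and the final 24 "late", using each speaker's median correct onset.

Initial cost is early transfer minus late block four, or minus early block four if training shows start-of-block effects. Adaptation is the early-to-late drop during transfer minus the drop during block four. Recovery is the settling in block six, whose first three cycles I won't use for drift correction.

Nobody has handed me validated windows for speech, so I'll compare the whole-block cost against the same baseline, and prefer it if transfer is level. Without recorded predictions, I also can't say whether any speeding reflects learning the new order or merely abandoning the old.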